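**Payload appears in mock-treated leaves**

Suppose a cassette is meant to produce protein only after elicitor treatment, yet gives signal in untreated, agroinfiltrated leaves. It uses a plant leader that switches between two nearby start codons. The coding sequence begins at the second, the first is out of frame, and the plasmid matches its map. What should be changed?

**Cause.** A frameshift stops the first start from making payload, but does not prevent initiation at the second. With the Arabidopsis PI4KIII β1 leader, this arrangement leaks in Nicotiana benthamiana, and the chief suspect is ribosomes scanning through the first start.

**Repair.** Leave the leader full length and retain the frameshift. Add both a strong Kozak context at the first start and five histidine codons between the starts, as context or distance alone is insufficient. Exclude extra starts from the junction, along with stops in the first frame before the payload. For PI4KIII β1, this eliminates visible resting GFP while preserving the flg22 response.

**Other leaders or hosts.** Check the repair against frameshift-only, context-only and 15-nucleotide-spacer-only constructs, all with the same frameshift, using replicated dual-luciferase readings with and without elicitor.

**If a trace persists.** Even the repaired PI4KIII β1 cassette leaves some HIR1 protein in infiltrated N. benthamiana, perhaps through a reaction to Agrobacterium, perhaps through a species difference. Accept or reject the rebuilt cassette on mock and elicited stable lines of your intended host.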